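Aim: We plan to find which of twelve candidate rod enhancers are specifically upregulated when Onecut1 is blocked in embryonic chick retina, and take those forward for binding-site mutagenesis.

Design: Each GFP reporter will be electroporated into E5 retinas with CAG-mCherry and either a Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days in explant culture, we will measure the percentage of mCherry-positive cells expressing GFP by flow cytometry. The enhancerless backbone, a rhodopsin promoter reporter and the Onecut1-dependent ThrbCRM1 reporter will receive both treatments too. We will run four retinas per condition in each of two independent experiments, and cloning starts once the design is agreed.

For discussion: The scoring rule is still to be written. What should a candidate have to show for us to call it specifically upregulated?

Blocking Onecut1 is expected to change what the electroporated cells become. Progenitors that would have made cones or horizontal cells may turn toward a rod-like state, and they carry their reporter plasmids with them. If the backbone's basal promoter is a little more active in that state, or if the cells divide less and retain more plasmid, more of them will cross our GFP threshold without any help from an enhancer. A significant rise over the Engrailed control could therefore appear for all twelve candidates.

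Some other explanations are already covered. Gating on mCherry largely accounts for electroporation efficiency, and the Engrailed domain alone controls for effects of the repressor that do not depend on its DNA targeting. Neither removes a general rise caused by the fusion, so what would measure one? The enhancerless backbone reports leak, but it may sit so far below the GFP threshold that it stays blank even if every working enhancer becomes brighter. Rhodopsin and ThrbCRM1 can confirm the block by moving in opposite directions, but both are expected to respond specifically. We lack an active enhancer that has no reason to care about Onecut1.

Before cloning starts, we should add one from an unrelated retinal cell type, such as a bipolar cell enhancer, in the same backbone and under both treatments. It must give countable signal at two days, or its ratio will be meaningless.

We should then call a candidate specifically upregulated only if it rises with the fusion and its fold change clearly exceeds that reference's in both experiments. We would test this as a reporter by treatment interaction on log percentages, corrected for twelve comparisons. A rise resembling the reference's is indistinguishable from background, however small its p-value against Engrailed alone.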